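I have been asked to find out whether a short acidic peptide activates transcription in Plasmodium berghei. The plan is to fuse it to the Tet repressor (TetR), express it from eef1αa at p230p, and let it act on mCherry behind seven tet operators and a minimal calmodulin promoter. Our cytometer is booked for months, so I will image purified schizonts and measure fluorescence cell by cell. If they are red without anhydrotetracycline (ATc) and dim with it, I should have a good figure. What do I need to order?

That figure could credit a peptide that contributes nothing. In these schizonts, bare TetR can give about as much signal as an ATc-repressible fusion, and a microscope sees the same fluorescence a cytometer does. ATc releases the entire protein, so dimming cannot tell me which part was responsible. I need one more clone, carrying single-copy TetR alone with the same locus, promoter and reporter. I will order that construct today, image both lines at identical settings in three independent experiments, and credit the peptide only if its untreated mean significantly exceeds the control's.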